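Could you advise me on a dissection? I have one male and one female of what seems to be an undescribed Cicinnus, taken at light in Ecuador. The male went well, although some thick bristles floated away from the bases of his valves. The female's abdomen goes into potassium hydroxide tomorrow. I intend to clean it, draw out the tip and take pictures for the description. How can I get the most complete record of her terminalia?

Take your first publishable photographs before you clean her or draw out the tip. Bristles like those your male shed may be lodged in pouches beside her papillae anales, and extension alone can leave a packed pouch looking almost empty.

1. Photograph his loose bristles, and put his dishes and tools aside.
2. Ease her macerated abdomen into clean dilute ethanol, removing only scales that obstruct the view.
3. Make dorsal and ventral focus stacks of the retracted tip. Note each pouch's position and fullness, using her own left and right.
4. Stroke the soft segments slowly rearward under the microscope. Catch whatever emerges in one labeled microvial per side.
5. Retake both views, which should now show how any pouches relate to the apophyses posteriores.
6. Clean and stain lightly, sparing attached sacs. Take final images and store everything in glycerol.
7. Compare the saved bristles with his and hers, and search the pouch walls for sockets.

This precaution rests on slender evidence, so let your paired images show whether anything escaped. A match would suggest transfer during mating without proving that your moths are conspecific.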